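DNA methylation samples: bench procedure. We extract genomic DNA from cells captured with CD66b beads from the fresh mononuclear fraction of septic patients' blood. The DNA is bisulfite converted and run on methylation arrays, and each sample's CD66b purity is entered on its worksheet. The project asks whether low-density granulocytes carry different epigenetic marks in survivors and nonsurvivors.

1. Stain for CD14 and CD66b before lysis. In sepsis, weakly CD66b-positive monocytic cells can accompany granulocytes onto the beads and pass the purity check.
2. Quantify CD66b-low CD14⁺ and CD66b-high CD14⁻ cells among all viable singlets. Too little is known about their proportions to assume them.
3. Extract granulocyte DNA from sorted CD66b-high CD14⁻ cells. The lineages differ in methylation, so a varying mixture can imitate an epigenetic change.
4. If sorting is unavailable, describe the source as CD66b⁺ cells and attach both proportions, because "granulocytes" would overstate what was isolated.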